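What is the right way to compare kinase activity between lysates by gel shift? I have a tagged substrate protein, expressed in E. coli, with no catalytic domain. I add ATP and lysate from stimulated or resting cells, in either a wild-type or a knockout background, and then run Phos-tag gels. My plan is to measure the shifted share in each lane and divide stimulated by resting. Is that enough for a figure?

You first need to know how much substrate was shifted before you added lysate. E. coli can phosphorylate a recombinant protein that has no kinase activity itself, and Phos-tag cannot tell when a phosphate was attached. Any starting shift inflates both of your endpoints and pulls their ratio toward one. It may also block the sites you care about. There is little evidence on how widespread or large this is, so examine each preparation.

1. Split a sample of substrate and treat half with phosphatase. Run both halves with and without Phos-tag in the gel. Look for a retarded band that requires Phos-tag and is reduced by the enzyme. If you see none, jump to step 5.

2. Incubate the preparation with alkaline phosphatase in 50 mM Tris-HCl (pH 8.5) plus 1 mM MgCl₂. Try six hours at 37 °C on a small scale, adjusting time and dose until further treatment makes no difference. Include an enzyme-free incubation and look for degradation or precipitate. If your kinase needs a priming phosphate, leave the substrate untreated and rely on the measured baseline.

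3. Recover the substrate by its tag, which the phosphatase must not share. Any carryover would remove the phosphate you are trying to measure. Dialyze into a kinase-compatible buffer lacking EDTA and phosphate.

4. Run another Phos-tag gel before freezing aliquots, as removal can be incomplete.

5. Assay everything with a single preparation. Reasonable initial conditions are 2 µg substrate, 30 µg lysate protein and 50 µM ATP, for three hours at room temperature. Include a lysate-free control and a full reaction quenched at time zero.

6. Work out f = shifted/(shifted + unshifted), and plot f(end) − f(zero). This subtraction is what lets you attribute a change to the lysate.

Keep stimulated and resting samples of each genotype on the same gel. Verify loading by ordinary SDS-PAGE, and show that phosphatase reverses the gained shift. Describe the result as net phosphorylation, since all the kinases and phosphatases in the lysate contribute.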